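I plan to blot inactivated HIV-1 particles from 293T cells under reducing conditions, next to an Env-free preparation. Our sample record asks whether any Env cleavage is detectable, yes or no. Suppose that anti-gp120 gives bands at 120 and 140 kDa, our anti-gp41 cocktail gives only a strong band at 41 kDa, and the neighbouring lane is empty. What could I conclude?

A cross-reacting cell protein is the obvious worry, but an empty Env-free lane would answer it. You do have a probe facing both processed and unprocessed molecules, and such probes may report only one. Some bacterial RNA sequencing, for instance, misses certain cut ends until the cell trims them, and so misplaces the cut. Your cocktail could similarly overlook gp160, which may well be your upper band.

To mislead you, though, that blind spot needs a conclusion resting on the amount or absence of precursor, as a claim of complete cleavage would. Your record asks only whether any cleavage occurs. Free gp41 is a product of cleavage, and no quantity of unseen gp160 changes that. Run the blots as planned and, given that result, enter "yes, free gp41 detected".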